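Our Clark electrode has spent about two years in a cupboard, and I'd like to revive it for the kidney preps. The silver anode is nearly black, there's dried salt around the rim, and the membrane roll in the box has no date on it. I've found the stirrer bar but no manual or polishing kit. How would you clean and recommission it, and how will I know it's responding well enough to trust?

It will probably recover, as blackened silver and dried salt are normal.

1. Dissolve the salt with distilled water, keeping the connector dry, and check for cracked resin.
2. Polish the silver with a damp swab and 0.3 micron alumina, touch the platinum only lightly, and rinse.
3. Add half-saturated KCl and fit the membrane without bubbles, over a cigarette paper spacer for disc types. Undamaged PTFE keeps for years.
4. Polarize at 0.6 to 0.7 V for about an hour in stirred, air-saturated water at assay temperature.
5. Calibrate at air saturation, zero with fresh dithionite, and rinse thoroughly.

Trust it if the signal falls 90% within about 20 seconds, settles near zero, and drifts under roughly 1% in ten minutes at air saturation. Otherwise, repolish and try new membrane before replacing the electrode.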